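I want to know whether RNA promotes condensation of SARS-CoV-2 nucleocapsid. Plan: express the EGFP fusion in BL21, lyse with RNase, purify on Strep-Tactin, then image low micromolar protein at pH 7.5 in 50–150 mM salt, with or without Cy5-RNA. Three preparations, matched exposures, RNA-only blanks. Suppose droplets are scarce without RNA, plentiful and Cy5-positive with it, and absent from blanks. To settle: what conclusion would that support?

The informative comparison is the same fusion protein with and without RNA, so an alternative explanation has to account for that difference.

EGFP deserves a thought because it is bulky and can self-associate. Its dimerisation constant is roughly 100 µM, however, far above your low micromolar working concentration. It could contribute inside a dense droplet and shift the threshold somewhat, but it is equally present in the RNA-free samples, where droplets are scarce. To create your result, the tag would have to supply the RNA dependence, and EGFP has no appreciable RNA affinity. Nucleocapsid, with its RNA-binding domains, dimerisation domain and charged disordered regions, is much the likelier cause.

The lysis step could also leave some RNase or protected bacterial RNA fragments in the preparation. Washing the Strep-Tactin with RNase-free buffer should remove most of the enzyme, and any remainder would tend to weaken the effect of added RNA. Residual bacterial RNA would most likely raise the baseline droplet count. Neither readily explains a change from scarce to plentiful droplets, and your observations suggest that neither is large enough to mask the response. Meanwhile, the empty blanks exclude the labelled RNA forming visible particles by itself, and counting in the EGFP channel ensures that you aren't simply seeing existing droplets better with Cy5.

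The result would support the conclusion that RNA promotes condensation of the nucleocapsid fusion in vitro and is incorporated into the condensates, at the concentrations, pH and salt levels where you observed it. It is reasonable to attribute that behaviour to nucleocapsid. It would not establish that RNA is strictly required, that the effect is sequence-specific, or that the droplets are liquid. Untagged protein would be useful if you later want exact phase boundaries, but your present conclusion stands without it.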